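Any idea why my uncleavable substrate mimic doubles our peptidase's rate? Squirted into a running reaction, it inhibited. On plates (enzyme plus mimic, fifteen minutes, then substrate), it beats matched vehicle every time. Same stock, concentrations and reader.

My best bet is that the mimic protects your peptidase during those fifteen minutes. Dilute enzyme can unfold, digest itself or stick to plastic, and a bound ligand or carrier peptide can reduce those losses. If the vehicle wells lose enough activity, protection outweighs inhibition and looks like activation. In a running reaction, you would see just the inhibition.

To check, preincubate with mimic or vehicle for 0, 5, 15 and 30 minutes on the same plate, then compare absolute initial rates. Protection predicts inhibition at time zero, followed by a crossover as the vehicle activity falls. Also add mimic to some vehicle wells after the wait, where it should only inhibit.

Repeat alongside with 0.01% Tween 20 or in a low-binding plate. If that rescues the vehicle, adsorption was the problem. If it still fades, suspect unfolding or autolysis, keep the enzyme cold until use, and check any metal or reductant it needs. BSA at 0.1 mg/mL can also help if your enzyme leaves it alone.

Real, slow activation is less likely. Binding without turnover may leave some enzymes in a more active conformation that persists after substrate displaces the mimic, though yours may not behave this way. If preincubated mimic wells outrun freshly diluted enzyme and unrelated-peptide wells don't, pursue it with a full dose response.

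Either way, measure inhibition by premixing mimic and substrate and starting with enzyme, and treat preincubation as a separate condition.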